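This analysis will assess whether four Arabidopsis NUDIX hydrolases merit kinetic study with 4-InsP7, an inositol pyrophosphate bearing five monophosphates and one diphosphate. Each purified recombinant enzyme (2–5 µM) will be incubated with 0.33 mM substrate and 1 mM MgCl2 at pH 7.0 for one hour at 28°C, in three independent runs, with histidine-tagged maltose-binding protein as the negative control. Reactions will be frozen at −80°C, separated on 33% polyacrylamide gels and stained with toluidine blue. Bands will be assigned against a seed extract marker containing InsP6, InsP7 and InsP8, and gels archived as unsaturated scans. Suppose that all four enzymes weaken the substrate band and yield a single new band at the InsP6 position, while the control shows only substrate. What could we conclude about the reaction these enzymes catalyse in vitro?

Loss of the substrate band with the appearance of one band at the InsP6 position suggests removal of a single phosphate. These gels resolve highly phosphorylated inositols well, and cleavage of the terminal phosphate from the diphosphate of 4-InsP7 would give exactly this pattern.

Position alone does not prove structure, however. Removing one of the five monophosphates would leave a diphosphate-bearing product that also has six phosphates and might run near InsP6. For that to overturn the reading, the enzymes would have to cleave a phosphate ester almost exclusively while sparing the anhydride, and the product would have to match the marker. NUDIX hydrolases characteristically attack phosphoanhydrides, and this substrate has just one. A single product with no ladder of lower phosphates also fits a reaction that stops once that bond is gone. The alternative is therefore unlikely.

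Breakdown during handling or by a co-purifying phosphatase is another possibility. The intact substrate in the tag control excludes appreciable spontaneous hydrolysis and argues against a contaminant common to the purifications. A phytase-like contaminant would also tend to produce further bands.

The reasonable conclusion is that all four enzymes act as 4-InsP7 diphosphate hydrolases under these conditions, removing the terminal phosphate to yield InsP6, and that all four merit kinetic study. With substrate in roughly 66- to 165-fold excess, substantial conversion implies multiple turnovers. The one-hour endpoint does not establish catalytic efficiency, preference over other isomers or function in the plant, but it is sufficient for the decision being made.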